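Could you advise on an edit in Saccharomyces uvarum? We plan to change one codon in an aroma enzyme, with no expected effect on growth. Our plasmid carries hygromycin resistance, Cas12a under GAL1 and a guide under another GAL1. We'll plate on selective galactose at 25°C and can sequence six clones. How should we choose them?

Your construct is costly to carry and contains the same sequence twice. Repeats let DNA rearrange, and any cell that sheds the cost this way gains on its neighbours. Slow yeast living on two overlapping halves of an essential gene offer a precedent: a night without selection can bring back the whole protein, probably because recombinants arise and outgrow the rest.

Your cost is making nuclease and repairing cuts, and your repeat is GAL1. In S. cerevisiae, the two promoters can recombine, probably removing editing machinery while sparing the marker, so selection won't protect you. Large colonies there tend to be unedited, and choosing them could waste all six reads.

For S. uvarum this is a suspicion, so test it as you pick. Plate sparsely and wait until small colonies are pickable, which may exceed five days at your temperature. Take twelve small and six large, and screen for the codon change in products amplified from outside the donor arms. The small class should contain more edits. If so, sequence six small positives, and favour small colonies with this plasmid even when the edit is harmless.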